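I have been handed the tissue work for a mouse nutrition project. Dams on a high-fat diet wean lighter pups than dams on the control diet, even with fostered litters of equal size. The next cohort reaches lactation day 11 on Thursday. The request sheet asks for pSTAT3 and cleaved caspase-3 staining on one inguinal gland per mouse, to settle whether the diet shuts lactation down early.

What could I say if that gland came back negative? Only that I had detected no involution in #4. The pairs can regress independently, so the thoracic glands might be failing in the same mouse. I know of that pattern from just one mutant line, and whether diet can produce it is something I must check.

I will therefore take #3 and #4 from every dam. Before cutting, I will photograph all five pairs and note used teats and lost pups, since an abandoned gland regresses anyway. Small glands stay in the analysis, and anything else abnormal gets collected with a matching control.

After weighing, I will fix the left glands and freeze the right, removing muscle from #3 and the node from #4. Nothing gets pooled.

The staining request also needs pSTAT5, β-casein, and alveolar and nuclear counts at both sites. I will call involution wherever alveoli and pSTAT5 fall while pSTAT3 and cell death rise. Diets will be compared position by position, with one value per dam for each.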